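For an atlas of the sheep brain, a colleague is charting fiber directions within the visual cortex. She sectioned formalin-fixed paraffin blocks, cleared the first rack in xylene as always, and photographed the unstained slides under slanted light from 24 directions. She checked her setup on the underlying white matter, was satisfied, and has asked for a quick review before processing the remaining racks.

Keep the remaining racks out of xylene and scan them in paraffin, resetting the exposure to avoid saturation. Her check cannot vouch for the cortex, because white matter stays measurable after dewaxing even when gray matter has faded into noise. Waxed sections scatter strongly and give orientations in both, probably through greater refractive index contrast. Staining the first rack will recover only part of the cortical signal, so recut those levels where possible. This benefit is not well established across species, so she should confirm it on adjacent waxed and dewaxed sections.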